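Screening T cell receptor chains is meant to find those that enable tumour killing. The convenient test asks whether T cells multiply when shown the tumour. Some effective killers don't, possibly for want of extra stimulation, so their chains are rejected. In general, testing through a separate response loses positives that lack it.

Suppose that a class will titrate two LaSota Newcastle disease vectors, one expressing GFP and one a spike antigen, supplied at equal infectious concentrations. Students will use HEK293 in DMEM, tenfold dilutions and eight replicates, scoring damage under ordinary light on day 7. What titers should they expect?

Match the parts:

- Killing ability corresponds to infection.
- Multiplication corresponds to visible damage.
- A rejected chain corresponds to an infected well scored negative.

Any construct that damages cells inconspicuously will seem more dilute. Which one does so is a fact to learn: expect the spike vector to read lower, since it may only round isolated HEK293 cells. Each missed well costs 0.125 log10.

A good GFP result therefore doesn't validate a cell line for a vaccine, and chicken DF-1 cells may show nothing whatever. Titrate both vectors on adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. On days 4 and 7, score aggregates or monolayer disruption against matched mocks, remembering that the vaccine's aggregates may be smaller.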